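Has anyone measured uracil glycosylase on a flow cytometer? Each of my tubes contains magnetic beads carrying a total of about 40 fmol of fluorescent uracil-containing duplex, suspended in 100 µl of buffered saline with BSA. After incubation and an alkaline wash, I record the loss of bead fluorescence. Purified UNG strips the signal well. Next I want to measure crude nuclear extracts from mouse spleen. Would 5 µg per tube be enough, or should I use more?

Best answer: More extract could give you less cleavage. On beads, as in wells, a trace of tethered DNA can become inaccessible, probably because other nuclear proteins coat it despite the salt and BSA.

Give those proteins something else to bind by including herring sperm DNA in every tube, standards too. Begin at 1 µg/ml and titrate at your top extract load, keeping the lowest concentration that maximizes cleavage without affecting purified UNG. Then check that doubling the extract doubles the calculated activity. In plates without competitor, inhibition starts around 0.5 µg, but your threshold may differ.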